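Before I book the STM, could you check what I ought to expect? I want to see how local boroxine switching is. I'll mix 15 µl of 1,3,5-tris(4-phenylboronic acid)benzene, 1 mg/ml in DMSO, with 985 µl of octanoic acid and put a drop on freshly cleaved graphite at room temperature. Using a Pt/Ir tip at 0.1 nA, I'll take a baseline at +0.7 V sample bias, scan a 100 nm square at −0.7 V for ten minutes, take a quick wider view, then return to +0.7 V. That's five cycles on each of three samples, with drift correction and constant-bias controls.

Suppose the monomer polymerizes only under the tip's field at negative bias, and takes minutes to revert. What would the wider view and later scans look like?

I first need to account for the tip being both the writer and the reader. As the sequence stands, the wider view is taken at −0.7 V, so it could polymerize the surroundings I want to inspect. How much exposure do they get? If I assume a 300 nm frame in one minute, that is nine times the area in a tenth of the time, or roughly ninety times less exposure per area. To erase the contrast, conversion would have to be nearly complete within the equivalent of seven seconds of small-square scanning. That seems unlikely for nucleating and growing an ordered covalent network, and I would notice it because the first negative frame would already be fully polymerized.

I also wonder about the DMSO. At 1.5%, it is roughly 0.2 M against about 35 µM monomer, enough to hydrogen-bond to the boronic acids and influence adsorption or switching rates. But it is present at both polarities, inside and outside the square. It cannot by itself draw a patch that follows the scan area and repeatedly reverses with bias, and the constant-bias controls would reveal slow changes from water uptake or solvent loss.

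I therefore expect the wider view to show a patch of boroxine honeycomb roughly 100 nm across, surrounded by the hydrogen-bonded monomer phase seen at baseline. Its edges should be ragged and may extend somewhat beyond the square, because the field spreads around the tip apex and the network grows in domains. Since reversion takes minutes, the patch should survive a quick overview. Back at +0.7 V, the first scans should still show polymer, which then shrinks over several minutes as monomer packing returns, and the sequence should repeat on each cycle. I would keep the overview to one fast frame, since lingering at negative bias would start converting the larger area.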